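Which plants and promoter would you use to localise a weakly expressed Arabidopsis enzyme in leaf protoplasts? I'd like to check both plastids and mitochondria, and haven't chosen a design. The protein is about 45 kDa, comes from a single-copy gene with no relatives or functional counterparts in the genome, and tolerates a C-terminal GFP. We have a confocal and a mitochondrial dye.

**Best answer:** Listing the locations of a faint protein does prompt a question about the host cells. When they also make an abundant paralog with the same role, a compartment can escape detection, for reasons still unclear, so wild-type images alone may undercount. Your enzyme has no such paralog, which leaves nothing to knock out for comparison.

Use wild type and the native promoter. Transfect the GFP fusion, stain mitochondria and image about 24 hours later. Set the background from dye-only cells, assess overlap with chlorophyll and dye in single optical sections, and report the compartments you detect across independent preparations.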